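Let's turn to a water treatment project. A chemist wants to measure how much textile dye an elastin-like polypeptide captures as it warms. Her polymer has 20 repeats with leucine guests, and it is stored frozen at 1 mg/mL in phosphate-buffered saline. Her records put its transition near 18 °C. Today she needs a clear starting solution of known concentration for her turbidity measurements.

Most of us would thaw it, mix it cold and spin away any specks. But those specks may be her polymer. Short, hydrophobic chains can stay clumped far below their assembly temperature, particularly beyond about 0.4 mg/mL, and thawed stocks may already contain clumps. She should keep the tube off the warm bench and bath sonicate it on ice, starting with half an hour, before any cold spin. Labs report differing outcomes, so she should check unspun material by light scattering at 5 °C, looking for sizes under about 10 nm.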